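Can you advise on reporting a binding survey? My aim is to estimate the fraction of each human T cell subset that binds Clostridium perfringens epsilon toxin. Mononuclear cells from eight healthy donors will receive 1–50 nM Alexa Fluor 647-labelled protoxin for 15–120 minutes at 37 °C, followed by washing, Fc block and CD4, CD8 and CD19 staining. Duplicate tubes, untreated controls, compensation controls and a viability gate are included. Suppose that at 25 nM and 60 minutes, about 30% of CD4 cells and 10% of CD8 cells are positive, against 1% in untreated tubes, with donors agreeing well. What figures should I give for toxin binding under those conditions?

Let's first ask whether the precursor is a fair stand-in. Activation trims terminal peptides and permits oligomerisation and pore formation, but the receptor-binding region is already present in the protoxin, and both forms recognise the same sites. To mislead us badly, the precursor would have to select different cells, or bind so much more weakly that many fell below the gate. A modest affinity difference could move borderline cells, but we have little reason to expect more. The protoxin also avoids killing the binding cells, which our viability gate would then discard.

Now let's check supply. At 25 nM we have about 1.5 × 10¹³ molecules per mL. Assuming roughly a million cells per mL and a generous 100,000 sites each, we have 10¹¹ sites, so ligand is in more than hundredfold excess and the subsets are not competing for it. Could cells simply drink enough to look positive? That concentration is about 15 molecules per femtolitre, so a resting lymphocyte taking in a few femtolitres gains tens of molecules, against roughly hundreds or more needed for detection.

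Then we have timing. With an assumed association rate of 10⁴ to 10⁵ per molar per second, binding develops over roughly ten minutes to an hour. We may not be at a plateau, and some label may be internalised or washed off. That ties the figures to the stated conditions, and our concentration and time series will show how close they are to the maximum.

We should report about 30% of CD4 cells and 10% of CD8 cells as positive, alongside the 1% background, or about 29% and 9% after subtraction, with the spread across the eight donors. We describe these as detectable binding, including any uptake, measured with Alexa Fluor 647-labelled epsilon protoxin at 25 nM for 60 minutes at 37 °C. No correction for using the precursor is warranted.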